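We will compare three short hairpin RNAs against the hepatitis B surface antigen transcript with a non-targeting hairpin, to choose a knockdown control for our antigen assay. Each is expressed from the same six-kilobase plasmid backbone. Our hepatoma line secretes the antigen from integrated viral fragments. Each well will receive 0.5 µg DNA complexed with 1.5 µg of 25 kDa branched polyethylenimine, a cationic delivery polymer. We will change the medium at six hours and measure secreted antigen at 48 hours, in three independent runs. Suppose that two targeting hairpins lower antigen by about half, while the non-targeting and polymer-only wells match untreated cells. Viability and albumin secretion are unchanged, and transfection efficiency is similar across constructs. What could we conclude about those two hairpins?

Branched polyethylenimine can injure cells and depress secretion, so we first need to know whether delivery alone could halve the antigen. The polymer-only wells are an imperfect guide, because free polymer behaves differently from polymer bound to DNA. The non-targeting wells settle the matter, though. They receive the same mass of the same backbone at the same three-to-one ratio, and a short change of insert barely alters the charge or size of a six-kilobase plasmid. Those cells meet essentially identical particles, take them up similarly and still match untreated cells.

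The hairpins do differ in sequence, so each could silence unintended transcripts or provoke its own stress response. If that killed cells or impaired protein export generally, we would expect viability or albumin to fall, and neither does. An accidental effect confined to surface antigen remains conceivable for one hairpin, but two different hairpins would both have to produce it. Their shared target is much the simpler explanation. A third hairpin failing is unremarkable, since processing and target accessibility vary.

We might also wonder whether a reduction of half is believable. Untransfected cells keep secreting, and antigen made between the medium change and the onset of silencing remains in the sample at 48 hours. Both would make the measured reduction smaller than that within transfected cells, and neither would create a difference between constructs. Because the antigen comes from integrated fragments, we are measuring expression from those templates, which is all that an antigen assay control requires.

We can conclude with good confidence that these two hairpins specifically lower secreted surface antigen by about half under these conditions, very probably by silencing the intended transcript. Either is suitable as the knockdown control, and we can go ahead with whichever performed more consistently across the three runs.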